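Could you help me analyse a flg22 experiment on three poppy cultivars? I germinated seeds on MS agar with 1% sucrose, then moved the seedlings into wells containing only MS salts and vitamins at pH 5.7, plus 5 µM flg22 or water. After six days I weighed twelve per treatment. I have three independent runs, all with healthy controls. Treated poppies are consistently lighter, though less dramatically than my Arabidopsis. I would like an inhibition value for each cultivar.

A quick comparison of treated weights alone would confuse a naturally small cultivar with a strongly inhibited one, so give each cultivar its own baseline.

A modest response in poppy calls for a look at the recipe. When the treatment liquid contains 1% sucrose, inhibition can be masked even while Arabidopsis responds. Your wells held only salts and vitamins, however, and sucrose in the germination agar is acceptable. You can analyse these weights as usual.

1. Within each cultivar and run, average the treated weights and the water control weights separately.
2. Calculate percent inhibition as 100 × (1 − mean treated weight / mean mock weight).
3. Plot the three values for each cultivar, and report their mean and spread.
4. Judge any cultivar differences against the variation between runs, treating run as a block in the analysis.

Responsive poppies typically end up about a quarter lighter than their controls, so a smaller effect than in Arabidopsis is expected. There is no reason to repeat the work in another medium.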